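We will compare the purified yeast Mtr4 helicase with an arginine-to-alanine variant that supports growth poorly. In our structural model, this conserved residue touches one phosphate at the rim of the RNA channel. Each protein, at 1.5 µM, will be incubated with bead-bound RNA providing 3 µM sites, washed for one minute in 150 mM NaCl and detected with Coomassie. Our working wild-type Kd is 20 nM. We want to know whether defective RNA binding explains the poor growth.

**Prediction.** We expect a variant band near wild-type strength. Predicting a faint band from the growth defect would ignore the many remaining channel contacts and our high reagent concentrations.

**Basis.** We will calculate the bound protein fraction as f = [S − sqrt(S² − 4PR)]/(2P), with P total protein, R total sites and S = P + R + Kd. This gives about 99% at 20 nM and 89% at 200 nM, so a tenfold defect could pass unnoticed before washing. Wash survival will be modeled separately as exp(−koff × t), for dissociation rate koff and wash time t, assuming no rebinding. Nothing in the structural model suggests drastically faster release.

**Interpretation.** Bands will be normalized to input. Comparable recovery will be reported as retained binding, without claiming equal affinity.

**Verification.** Because support for this prediction is thin and varies between laboratories, we will also titrate both proteins against trace RNA in gel shifts. A small affinity change will prompt tests of partner binding. An unexpectedly faint band will prompt folding and dissociation measurements.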